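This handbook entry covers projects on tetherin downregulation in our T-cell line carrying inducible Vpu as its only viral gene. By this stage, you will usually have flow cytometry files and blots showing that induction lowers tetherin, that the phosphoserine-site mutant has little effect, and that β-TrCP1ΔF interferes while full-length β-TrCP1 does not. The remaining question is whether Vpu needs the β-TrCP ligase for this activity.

Record those results as evidence of motif dependence. The mutant lacks a working docking site and ΔF caps that same site, so neither identifies the partner that matters. The full-length control leaves this open because it might release Vpu more readily.

1. Begin making a β-TrCP1/β-TrCP2 double knockout and a receptor add-back line. These provide the strongest test, because knockdown always leaves some protein.
2. Meanwhile, deplete each paralog and the pair using independent siRNAs, and quantify depletion, preferably by blot. One paralog may cover for the other.
3. Check Vpu-driven CD4 degradation in the depleted cells. It uses the same motif and needs the ligase, so continued degradation warns of inadequate depletion.
4. Calculate R = induced tetherin signal / uninduced tetherin signal within each condition. Depletion alone can roughly double a surface baseline, making a shared denominator misleading.
5. Score activity as abolished when R is about one, intact when R matches control siRNA, and reduced in between. Rescue losses with siRNA-resistant receptor to exclude off-target effects.
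6. Report surface tetherin, total tetherin and any functional readout individually, because some surface loss can continue without degradation.
7. Label remaining activity "persists after knockdown" and state any reduction. Never call it independent, even when CD4 is spared. Tetherin antagonism can withstand siRNA, yet knockout can take away nearly all of its motif-dependent component.
8. Measure R for wild-type and mutant Vpu in parental, knockout and add-back cells. The mutant sets the floor, since some activity may not involve the motif. Conclude that the motif-dependent activity needs the ligase if knockout brings wild type to that floor and add-back revives it. If wild type remains stronger, a ligase-independent motif function is supported.

Published findings on Vpu conflict for unknown reasons. Repeat step 8 in any new cell line before carrying your conclusion over.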